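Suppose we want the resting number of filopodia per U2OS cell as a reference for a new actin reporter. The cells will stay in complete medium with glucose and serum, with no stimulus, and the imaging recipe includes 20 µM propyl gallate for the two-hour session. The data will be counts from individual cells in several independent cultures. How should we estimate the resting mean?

Begin with what contributes to a count. For cell i in culture j, write

N(i,j) = B + A + c(j) + e(i,j),

where B is the resting mean, A is any shift caused by the additive, and c and e are culture and cell deviations that average to zero. Averaging shrinks the deviations but leaves A intact, so the ordinary mean estimates B + A.

The term A matters when U2OS cells lack glucose and serum. There, 20 µM propyl gallate adds filopodia on top of an H₂O₂-dependent response, which is why that response should be tested with catalase. These cells, however, remain fed and unstimulated. Under those conditions, two hours at this concentration leaves filopodia unchanged, so A = 0 and the ordinary mean estimates B.

Cells from one culture share c(j), so first average within each culture to obtain m(j). For k cultures, the estimate is Σm(j)/k, and its standard error is the standard deviation of those means divided by √k. Keep the imaging recipe and report this mean without correction.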